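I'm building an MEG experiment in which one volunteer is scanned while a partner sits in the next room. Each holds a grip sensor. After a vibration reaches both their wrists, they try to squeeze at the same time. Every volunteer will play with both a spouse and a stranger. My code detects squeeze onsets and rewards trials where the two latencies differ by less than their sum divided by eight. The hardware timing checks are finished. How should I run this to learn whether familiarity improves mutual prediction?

Change the reward rule first. Grip sensors allow the same shortcut as buttons: two people squeezing as soon as they feel the vibration will have similar latencies and can win often without predicting anything. Spouses and strangers could then look equally skilled simply because everyone raced.

Start by timing each squeeze from vibration onset, in seconds. Whenever that RT falls short of 1.6 s, compute A = (exp(RT) − 1)/2.5. For all later squeezes, A equals RT. The branches almost touch, so volunteers should sense no boundary.

Next, reward trials satisfying |RT1 − RT2| < (A1 + A2)/8. This roughly halves the tolerance at 0.3 s and reduces it from 250 to 172 ms at 1 s. Use the actual latencies for the difference, as converting those too would defeat the purpose.

Then give people the chance to act deliberately. Precede each trial with 5 s of planning, end it 6 s after the vibration, and penalize squeezes that precede the cue or never come. Tell everyone, "Squeeze when your partner does. Decide beforehand how soon you will go. Going fast makes it harder to succeed." Reveal nothing about the formula or where it switches.

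Before booking the scanner, ask some pilot pairs to race and others to coordinate. The penalty rests on little evidence and other groups' results are inconsistent, so it may not carry over to your setup. Expect racing to be weakened rather than eliminated. If it wins just as often, reduce the fast tolerances again without introducing a noticeable step.

In the main experiment, counterbalance partner order, because scores can shift with experience. Compare spouses and strangers on raw gaps and latency distributions as well as rewards, since merely waiting buys more tolerance. Finally, rescore latencies from people who never played together. Real pairs should beat that baseline before you interpret their success as mutual prediction.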